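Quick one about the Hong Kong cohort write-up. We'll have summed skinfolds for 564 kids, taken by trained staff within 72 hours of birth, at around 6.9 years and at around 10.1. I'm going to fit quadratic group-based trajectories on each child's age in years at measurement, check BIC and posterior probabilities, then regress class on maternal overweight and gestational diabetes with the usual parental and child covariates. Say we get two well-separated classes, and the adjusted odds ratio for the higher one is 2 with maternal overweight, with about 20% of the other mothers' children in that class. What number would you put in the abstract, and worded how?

Let's start with what the classes rest on. We have a gap of about seven years, then one of about three, and children attend at slightly different ages. That could distort the curves if we coded visits as 1, 2 and 3, but we're using each child's actual age, so the spacing is already in the model. A quadratic can pass through three visit means, and any remaining misfit across the small spread of ages would have to move many children between well-separated classes, in a way related to maternal weight, to change our result. That is unlikely. We simply shouldn't interpret the curve's shape between birth and seven, where we have no measurements.

Next we ask what an odds ratio of 2 means when the outcome is common. Among the other mothers' children, 20% gives odds of 0.25. Doubling gives 0.5, which is a probability of about 33%. So the risk ratio is roughly 1.7 and the absolute difference roughly 13 percentage points. Writing "twice as likely" would overstate it, while "twice the odds" is accurate. This conversion is approximate because the odds ratio is adjusted, so for publication we would get standardised probabilities from the fitted model.

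We put the adjusted odds ratio of 2 in the abstract, worded like this: "Maternal overweight was associated with twice the odds of a child following the higher skinfold trajectory from birth to age 10 (adjusted odds ratio 2.0, 95% CI x to y), corresponding to approximately 33% versus 20% of children."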